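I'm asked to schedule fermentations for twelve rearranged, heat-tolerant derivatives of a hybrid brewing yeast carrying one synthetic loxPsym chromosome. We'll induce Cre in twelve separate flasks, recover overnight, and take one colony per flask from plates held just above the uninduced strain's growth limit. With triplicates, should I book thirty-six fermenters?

Sibling colonies would be the usual worry, but separate flasks exclude them. What bothers me is the unchecked growth after a costly alteration, which rewards whatever sidesteps the cost. Isolating mycobacterial mutants without the essential ESX-5 secretion system similarly selects cells whose leaky envelopes let them manage without it.

Here the winners are probably cells spared by Cre, so I might spend most of my fermenters replicating unrearranged yeast. That can happen with ethanol-selected haploids, even when uninduced plates are blank. For this hybrid it's a suspicion that genotyping should settle.

The control can't certify my twelve, so the booking waits. I'll adapt a loxP inversion reporter to switch on a marker selectable in this hybrid, validate it, and select for that marker and heat together. I'll then measure the rearranged share of random colonies by PCR across loxPsym sites, sequence some negatives, and book three fermenters per confirmed isolate.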